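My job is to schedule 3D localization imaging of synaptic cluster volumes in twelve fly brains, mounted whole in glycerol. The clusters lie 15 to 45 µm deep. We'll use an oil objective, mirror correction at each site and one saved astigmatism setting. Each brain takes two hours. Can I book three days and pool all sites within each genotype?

Pooling assumes that my ruler is the same everywhere, and these sites span 30 µm of depth. A shape-based height signal fades as uncorrected aberration builds up along the light path. In brain slices, higher-order spherical aberration does this despite adaptive correction, leaving rounder spots and compressed z.

I suspect the same in flies, though I don't know how strongly. Deep clusters would look smaller, and a genotype imaged deeper on average would acquire a false phenotype. More brains wouldn't remove that bias.

So I'll book a pilot first. I'll record a coverslip curve of width difference against z, simulate spots across 15 to 45 µm with the uncorrected orders retained, and tabulate the increasing astigmatism needed to preserve that curve. At both extremes, stage steps scaled for focal shift should give matching z shifts. If they do, I'll book the three days, applying the tabulated amplitude at each site before pooling.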